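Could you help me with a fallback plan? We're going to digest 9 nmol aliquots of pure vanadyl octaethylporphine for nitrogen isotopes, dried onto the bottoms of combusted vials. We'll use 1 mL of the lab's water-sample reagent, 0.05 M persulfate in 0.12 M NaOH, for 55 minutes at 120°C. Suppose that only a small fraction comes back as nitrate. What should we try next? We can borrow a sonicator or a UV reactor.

Both of those tools act on the sample, yet all you would know is that one formulation, meant for another job, had fallen short. When a material has a conspicuous awkward property, it attracts the blame, and a reagent running low on something goes unexamined.

Your pigment's conspicuous property is that it won't dissolve in water. Less visibly, your persulfate generates enough acid to remove about 0.1 M hydroxide, leaving hardly any. You could wrongly conclude that the dried film is beyond the reach of aqueous oxidation. If irradiation then helped, it would seem to confirm this, and commit you to hours of extra work and a larger solvent blank.

In fact, that same dried film gives up nearly all its nitrogen as nitrate, without UV, when the persulfate is made up in 0.5 M NaOH. Alkalinity is probably what makes the difference, although nobody has proved how.

So change the reagent before you borrow anything. Weigh out 2.0 g of NaOH and 1.35 g of recrystallized potassium persulfate per 100 mL, and repeat with the same aliquots, volume and cycle, keeping the caps tight. Subtract a full procedural blank, and expect close to 36 nmol of nitrate. Should it still be low, verify the hydroxide concentration of that batch before you turn to solubility.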